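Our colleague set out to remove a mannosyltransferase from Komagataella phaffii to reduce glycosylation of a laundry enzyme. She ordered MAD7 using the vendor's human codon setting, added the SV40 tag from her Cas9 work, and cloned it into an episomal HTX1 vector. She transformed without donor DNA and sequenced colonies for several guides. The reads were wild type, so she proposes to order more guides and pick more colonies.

In K. phaffii, human-codon MAD7 with an SV40 nuclear localization signal usually produces very few mutants, however well that signal works for Cas9. Her wild-type reads therefore say little about her guides, and more picking would be an expensive remedy.

She should rebuild the nuclease first, replacing SV40 with the localization signal of the host protein Set7, in frame at the C terminus. Changing the tag alone may be insufficient, because her vendor's optimization is untested and human-codon versions vary from modest to highly efficient with the same signal. The safest choice is an exact coding sequence already validated with Set7, with reoptimization prohibited. Failing that, she can compare several versions or attach Set7 to the developer's E. coli-optimized gene.

These preferences have not been established broadly, so she should run the old and new plasmids against GUT1, note colony yields, score 40–70 random transformants each for weak glycerol growth, and sequence a few. Once the nuclease works, retesting several mannosyltransferase guides becomes worthwhile, since some will probably still fail.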